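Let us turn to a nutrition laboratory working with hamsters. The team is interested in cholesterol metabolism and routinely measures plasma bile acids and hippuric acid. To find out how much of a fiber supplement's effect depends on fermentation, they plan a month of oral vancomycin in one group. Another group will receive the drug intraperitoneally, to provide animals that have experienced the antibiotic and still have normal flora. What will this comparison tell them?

It tells them little until they verify that normal flora. In rats, repeatedly injected vancomycin can pull down secondary bile acids and hippuric acid, although the kidneys clear most of it. Similar groups could therefore mean that both were disturbed.

Hamsters may differ, so check. Compare each route with its own vehicle over time, and measure fecal drug and bacteria. Expect lower hippuric acid either way. Higher taurine-conjugated primary bile acids suggest gut exposure more selectively, while unchanged levels prove nothing. If injection resembles oral dosing, with persistently reduced secondary bile acids, reject it as your baseline.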